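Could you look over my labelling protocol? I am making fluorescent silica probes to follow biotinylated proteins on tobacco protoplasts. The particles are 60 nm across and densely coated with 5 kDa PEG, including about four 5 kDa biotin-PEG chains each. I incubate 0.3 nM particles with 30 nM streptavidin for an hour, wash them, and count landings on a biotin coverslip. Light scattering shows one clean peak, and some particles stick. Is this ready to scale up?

Most people would trust the hundredfold protein excess and scale up, but your particles may be mostly empty. Biotin on a chain no longer than its neighbours is largely buried, which can lower the association constant k from 10⁷ to roughly 10²–10³ M⁻¹s⁻¹. Occupancy follows f = 1 − exp(−kCt), so a concentration C of 30 nM and a time t of 3,600 seconds would fill only 1–10% of sites. Light scattering would miss this.

Remake the coating with 3 kDa background PEG, keeping the 5 kDa tether. Add particles slowly to stirred streptavidin at 30, 300 and 3,000 nM. Wash, match particle concentrations, and measure initial landing rates, subtracting a blocked coverslip. Take the plateau as your reference, provided it lies well below the transport limit.

Then test your present batch. Its mean loading is at most m = 4 × (rate/reference rate), and its empty fraction is about exp(−m).

These constants were inferred for gold, so let your silica titration decide the working concentration.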